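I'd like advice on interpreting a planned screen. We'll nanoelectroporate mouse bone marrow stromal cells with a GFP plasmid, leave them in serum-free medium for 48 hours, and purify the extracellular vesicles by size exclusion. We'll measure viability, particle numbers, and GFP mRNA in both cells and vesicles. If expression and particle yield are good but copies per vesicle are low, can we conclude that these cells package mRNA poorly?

Between your stimulus and your only sample lie two unobserved days. A perturbed system can swing a long way and come most of the way back in such a gap, leaving little trace at the end. In simulated digestion of some oily drug formulations, the drug in the watery phase plunges within minutes of adding enzyme, then partly recovers, so the final sample hides the depth of the drop.

Your hidden swing would be upward: a burst of well-loaded vesicles, subsequently outnumbered by nearly empty ones. You could conclude that the 48-hour pool is poor, but rejecting the cells might cost you a good producer.

I can't say that mouse cells behave this way. Human adipose-derived stem cells, however, reach peak vesicle mRNA about 8 hours after poration, some 4 hours ahead of peak particle release, and loading falls while expression and secretion remain strong. To find out, take off and replace the medium every 4 hours through 32 hours, starting at poration. Measure particles and transcript copies in each fraction, using DNase and controls without reverse transcriptase. Poor packagers should score low throughout. If the early fractions are rich, harvest only through those, trying 0–16 hours first.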